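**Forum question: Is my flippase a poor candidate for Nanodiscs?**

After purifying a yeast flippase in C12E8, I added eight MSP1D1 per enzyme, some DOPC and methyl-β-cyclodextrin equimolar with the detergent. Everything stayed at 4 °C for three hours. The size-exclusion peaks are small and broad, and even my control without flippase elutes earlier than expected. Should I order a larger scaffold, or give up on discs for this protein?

**Best answer**

Blaming the flippase or scaffold now could make you discard a workable combination. Your protein-free control also looks poor, and low, broad, early peaks are typical of cold assembly with cyclodextrin. Being above DOPC's phase transition is not enough. The likely reason is that lipids exchange too slowly in the cold to keep up with detergent capture.

Repeat both samples with the same ingredients in glycerol-free buffer. Warm them to 30 °C for 5 minutes first, then stir in the whole equimolar dose of cyclodextrin. Allow 10 minutes at that temperature for 100 µl, or 15 for a millilitre. Afterwards, spin at 100,000 × g for 20 minutes at 4 °C and use a cold column without detergent. Extending a cooler incubation is no substitute.

Expect a sharper control peak at 280 nm. How much loaded discs suffer from cold is unknown, so compare your own traces. Also resolubilise a portion with detergent and substrate, and check that turnover per enzyme matches the starting flippase.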